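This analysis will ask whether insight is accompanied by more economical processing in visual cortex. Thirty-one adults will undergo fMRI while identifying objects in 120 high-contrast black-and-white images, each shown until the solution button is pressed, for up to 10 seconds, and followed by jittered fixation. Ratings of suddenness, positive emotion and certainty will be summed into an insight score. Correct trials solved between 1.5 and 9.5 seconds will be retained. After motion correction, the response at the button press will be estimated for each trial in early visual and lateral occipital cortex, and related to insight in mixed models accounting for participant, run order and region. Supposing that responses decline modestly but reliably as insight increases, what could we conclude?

I find myself picturing a neuron in visual cortex during one trial. The image appears, the neuron starts firing, and it keeps being driven as the eyes search the picture. Then the button is pressed and the image vanishes. On one trial it has worked for two seconds, and on another for nine. Its blood supply responds with a lag of about five seconds, so the signal around the press largely reflects the viewing that came before it.

Which trials will score high on insight? I expect sudden, certain, pleasing solutions to be disproportionately quick ones. My neuron could fire at exactly the same rate on every trial and still leave a smaller haemodynamic response on those, simply because it was stimulated for less time. A response estimated at the button press would absorb that difference, and participant, run order and region do nothing to remove it.

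Could this be large enough? The retained window allows more than a sixfold range of exposure. Adaptation and haemodynamic saturation will compress the effect, but these regions respond so strongly to images that a difference of roughly a second could plausibly produce a modest slope. It would also be reliable, because the same relationship would recur in most participants.

I could therefore conclude only that higher-insight trials have smaller estimated responses, with shorter viewing the likeliest explanation. That would not establish more economical processing. I would model each viewing period from image onset with its actual duration, separately from the solution event, include solution time flexibly in the mixed models, and compare high- and low-insight trials matched for solution time within participants. If the design can still change, I would also keep images on screen for a fixed period, while still adjusting for search time. Only a decline that survives these steps would begin to support economy.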